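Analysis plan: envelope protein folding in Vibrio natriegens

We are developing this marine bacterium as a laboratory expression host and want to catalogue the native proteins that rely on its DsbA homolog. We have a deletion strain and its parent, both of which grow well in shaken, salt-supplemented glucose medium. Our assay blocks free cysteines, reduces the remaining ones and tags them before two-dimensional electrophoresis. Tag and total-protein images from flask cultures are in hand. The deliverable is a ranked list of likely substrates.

Grow both strains in completely filled, sealed screw-cap tubes, with an aerated pair alongside, before ranking anything. In air, some envelope proteins acquire disulfides without DsbA. If that happens much faster than the cells double, the mutant looks nearly normal, however closely the flasks are matched. Restricting oxygen slows this background reaction and exposes the dependence.

1. Fill 15 mL tubes to the brim, seal them and incubate without shaking. Inoculate thinly so that most protein is made after oxygen falls. An OD600 of 0.01–0.02 is a sensible but untested start.
2. Follow growth in spare tubes, leaving harvest tubes closed. Collect at OD600 0.4, or sooner if a pilot curve levels off.
3. Immediately on opening, transfer 1.8 mL into 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Keep it on ice for at least 20 minutes, then block, reduce, tag and separate as before.
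4. Normalize tag and stain to several abundant cytoplasmic proteins, such as EF-Tu, GapA and GroEL. Substrates contribute much of the total tag, so scaling to that total would shrink real differences.
5. Calculate tag per unit protein for each spot, and divide parent by mutant within each oxygen condition.
6. Shortlist reproducible ratios of at least 1.5, checking for envelope localization and conserved cysteine pairs. Examine missing spots too, since substrates without disulfides may be degraded.

The supporting evidence comes from one E. coli background with little replication, so we will check that the effect carries over by comparing our two conditions. An E. coli wild-type and dsbA-null pair will serve as a handling control, in which mutant OmpA should lose far more tag in tubes than in flasks.

Filled tubes are not strictly anaerobic and also change metabolism. Hits found only there will be reported as dependent under oxygen limitation, without claiming that they need DsbA in air.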